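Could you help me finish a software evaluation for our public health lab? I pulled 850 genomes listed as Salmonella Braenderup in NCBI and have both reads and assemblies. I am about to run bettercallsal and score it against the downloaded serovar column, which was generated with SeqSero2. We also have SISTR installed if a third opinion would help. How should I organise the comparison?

Rerun SeqSero2 yourself on all 850 before scoring anything. The same program can give you different answers from NCBI's, often concentrated in one alternative serovar. Even a few percent could make up most of what you would blame on bettercallsal. I don't know the rate for Braenderup, but this will reveal yours.

Add bettercallsal from reads and SISTR from assemblies, splitting out SISTR's antigen, cgMLST and overall results. Compute matches over isolates compared for each pairing. List disagreements by serovar and antigen, tally incomplete formulas separately, and park likely mixtures showing several bettercallsal serovars plus SISTR warnings.

Don't give SISTR's cgMLST name the deciding vote. It comes from the closest reference, so a relative with another flagellin may still read Braenderup. Build a tree of whichever locus is contested (fliC, fljB or rfb), with uncontested isolates and confirmed references for the alternatives. Then cluster allele profiles and gene content separately.

Change labels where your calls, the tree and the clusters concur. Where only genome resemblance argues for change, leave the group unresolved and score with and without it. Seek antisera confirmation, and describe the result as concordance, because bettercallsal draws on NCBI's labels too.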